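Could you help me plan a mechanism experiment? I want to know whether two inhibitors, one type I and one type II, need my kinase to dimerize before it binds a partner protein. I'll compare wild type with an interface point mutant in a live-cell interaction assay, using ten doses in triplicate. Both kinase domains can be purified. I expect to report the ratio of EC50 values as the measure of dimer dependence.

A mutation at the dimer interface can change how tightly an inhibitor binds, and it can affect one inhibitor class while sparing another. Your EC50 ratio could therefore mix weaker binding with lost dimerization. Whether that happens with your kinase has to be measured.

Begin with the purified domains. Determine the Kd of an ATP-site tracer for each, then displace it with each inhibitor in a time-resolved FRET assay. Keep the protein well below the IC50 so that differences stay visible. With minimal depletion, Ki = IC50 / (1 + [tracer]/Kd).

Next, add a kinase-kinase BRET assay for both constructs at your ten doses, to see whether the mutant actually loses drug-induced dimers.

Judge the inhibitors separately. Given unchanged affinity and no induced dimers, loss of partner binding favors dependence, and its survival favors independence. If affinity falls, your first attempt should be doses that demonstrably saturate both constructs in cells. If that fails, or dimers remain, try a different compound or mutant, and reserve the mechanistic claim for a pair that passes.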